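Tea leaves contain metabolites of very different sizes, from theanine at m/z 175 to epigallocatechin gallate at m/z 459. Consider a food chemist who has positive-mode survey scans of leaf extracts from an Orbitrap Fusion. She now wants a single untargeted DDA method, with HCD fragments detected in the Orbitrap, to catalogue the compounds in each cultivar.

Her most consequential setting is the first mass of the fragment scan. A Fusion tends to detect fragments poorly beyond about five times this value, well short of the familiar fifteenfold allowance. Beginning at m/z 50, though satisfactory on a Q Exactive, would therefore impoverish the spectra of catechins and other precursors above about 250.

She should begin near 85, which extends useful coverage to roughly 425. If an essential fragment lies well beyond that, its m/z divided by five gives a start to try. Amino acid fragments at 70, 72 and 84 require a separate scan from 50, limited to precursors below about 250.

The ratio rests on few compounds, and laboratories disagree, so it needs a local test. Acquire light, intermediate and heavy standards from 50, 70, 85 and 100, with collision energy and ion filling fixed. Compare absolute intensities of heavy fragments and surviving precursor, and adopt the lowest start that preserves the necessary ions. Tune collision energy afterward, then compare spectra with references, examining the larger compounds separately.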